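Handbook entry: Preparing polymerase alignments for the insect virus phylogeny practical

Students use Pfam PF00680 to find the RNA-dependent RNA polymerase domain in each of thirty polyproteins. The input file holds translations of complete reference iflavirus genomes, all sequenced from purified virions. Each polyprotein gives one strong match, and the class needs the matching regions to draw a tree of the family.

1. Accept the matches as polymerase domains. PF00680 can mislead among cellular proteins because its source alignment has included reverse transcriptase relatives. These inputs are established RNA viruses that encode no reverse transcriptase, so competing profiles would add nothing.

2. Extract each domain using HMMER's envelope coordinates, because neighbouring regions of the polyprotein belong to other proteins.

3. Align the domains and check that the catalytic motifs line up, since truncations and misalignment distort branches.

4. Infer the tree with bootstrap support, so that students can judge each grouping.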